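A sensor that consumes its target can reverse the difference between a mutant and wild type, even without inducer. In Pseudomonas aeruginosa, the heme transporter mutant ΔphuUV has less heme than wild type when both carry a sensor built on heme oxygenase. A chemical assay confirms the deficit, it persists without inducer, and wild type grows normally with the sensor. Yet without the sensor, the mutant has more heme than wild type. The usual checks all pass, and the conclusion about the gene comes out backwards. Be alert whenever you compare genotypes and every sample, including the controls, carries a sensor that breaks down what it measures.

Uninduced cells are not sensor-free, because the promoter leaks and they still make oxygenase. One possible explanation for the reversal is that this enzyme's heme consumption affects the two strains differently, although the burden of making the sensor proteins could also be responsible. Either way, chemical confirmation in these cells shows only that the sensor accurately reports on cells that carry it. To learn what the mutation itself does, remove the sensor.

1. Prepare wild type and each key mutant with the empty vector, alongside induced and uninduced sensor-carrying cultures. Match the medium, heme supply and harvest time, and use about four biological replicates.
2. Measure the metabolite with the same chemical assay in every group, normalized to biomass. For heme, porphyrin fluorescence after heating in oxalic acid, with an unheated blank, is workable. The pyridine hemochrome assay can serve as a second measurement, but the two can give opposite directions, so treat disagreement as unresolved.
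3. Compare the mutant-to-wild-type ratio across the three conditions, and judge the mutation by the empty-vector ratio. Agreement between induced and uninduced cultures cannot replace it.

The reversal is established for one mutant with one sensor. Several other mutants keep their direction without that sensor, so it remains useful for screening, but one mutant's agreement does not clear the next. Other species, promoters and target-consuming sensors may share the problem, so run the same comparison there. Do not assume that sensors that only bind their target are safe either. If the ratios agree with and without the sensor, keep using it for that mutant under those conditions. If the ratio clearly shifts or flips, base your conclusion about the gene on the sensor-free cells.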